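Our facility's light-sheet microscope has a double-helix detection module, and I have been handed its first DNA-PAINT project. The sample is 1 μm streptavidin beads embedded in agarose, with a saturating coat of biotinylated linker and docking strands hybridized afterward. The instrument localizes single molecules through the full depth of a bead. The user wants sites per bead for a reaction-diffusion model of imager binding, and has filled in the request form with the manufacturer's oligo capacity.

Different optics do not change this surface chemistry. Imagers may find only hundreds of sites where the manufacturer promises hundreds of thousands. That gap is documented for just one product, so I will measure rather than divide by a thousand.

The light sheet gives me the whole-bead coverage I need. I will try 500 pM for 30 minutes, which is about one visit per site at the origami on-rate. Double-helix spots are large, so I may need less imager and more time.

After clustering localizations by bead, I will combine consecutive detections at one position into single events. I will simulate event counts for a series of site numbers, using k_on × c and the imager's off-rate, and invert that curve bead by bead. Events divided by k_on × c × t provide a rough check.

Half-length movies and another concentration should give matching counts, while noncomplementary beads should barely blink. Agarose could slow binding without those checks showing it. I will therefore supply the distribution as origami-equivalent accessible sites and ask the user to model with the same on-rate.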